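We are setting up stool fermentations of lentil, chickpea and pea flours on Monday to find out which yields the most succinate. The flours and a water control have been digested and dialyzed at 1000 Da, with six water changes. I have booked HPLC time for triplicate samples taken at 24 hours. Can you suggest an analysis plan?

Take a sample from every vessel the moment it is inoculated, then promptly centrifuge it and freeze the supernatant. Six water changes do not guarantee an acid-free digest, and your water control cannot reveal succinate brought in by a flour. Your apparent winner could simply have started highest.

Subtract each vessel's starting succinate from its 24-hour value, deduct the control's change, and rank the flours on that net result. Never let one pulse supply another's baseline. Carryover has received little study, so only your own measurements can show its size.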